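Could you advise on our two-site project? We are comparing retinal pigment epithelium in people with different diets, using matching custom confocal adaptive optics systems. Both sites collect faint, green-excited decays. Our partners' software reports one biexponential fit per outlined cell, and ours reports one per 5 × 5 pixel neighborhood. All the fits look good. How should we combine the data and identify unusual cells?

Merging the exported tables is the usual move, but it confounds site with analysis. Whole-cell fits tend to give longer mean lifetimes in faint retinal data, possibly because pooled photons expose the slow tail.

Exchange raw files, sum each cell's histograms, and apply one maximum-likelihood biexponential fitter with a 300-photon minimum. Also run neighborhood fits at both sites and report paired differences, since experience elsewhere is mixed and the gap can vary with counts and estimator. Identify unusual cells by phasor coordinates (normalized cosine and sine sums at the laser frequency), because fitted components remain poorly repeatable.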